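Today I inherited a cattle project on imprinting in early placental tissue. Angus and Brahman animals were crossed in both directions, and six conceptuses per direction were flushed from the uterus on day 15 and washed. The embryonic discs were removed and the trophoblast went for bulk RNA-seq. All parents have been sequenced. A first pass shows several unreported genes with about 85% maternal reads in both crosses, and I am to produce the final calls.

My first question is whether the dam's cells could be in these samples. That matters when an invasive placenta is dissected, because maternal cells at the invasion front stay attached. Their specialized genes are poorly represented in bulk decidua, so they can pass for imprinted genes after correction.

These conceptuses were flushed on day 15. Cattle trophoblast is still free in the uterine lumen then and does not begin attaching until several days later. There is no invasion front and no decidua to bring along. RNA from the egg is also long gone. I can use the ordinary reciprocal analysis.

1. I'll select autosomal sites where each conceptus is heterozygous and the parental genotypes show which allele came from which parent. These breeds are not inbred, so I need to do this family by family.
2. I'll align reads with a variant-aware method to limit reference bias, then total the allele counts for each gene, counting each fragment once and dropping poorly covered genes.
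3. I'll calculate the Angus allele's share when it came from the dam minus its share when it came from the sire. A consistent breed effect cancels, while a gene that is 85% maternal in both directions scores 0.85 − 0.15 = 0.70.
4. I'll test for a parental effect with conceptuses as replicates, allowing for overdispersion and controlling the false discovery rate. I'll require an absolute score of at least 0.4 and the same favored parent in both crosses.
5. I'll check known cattle imprinted genes that are expressed at this stage to confirm that the parental labels are the right way round.

Genes that pass go into the report as showing imprinted expression in day 15 trophoblast, with the same standard applied to maternal and paternal calls.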